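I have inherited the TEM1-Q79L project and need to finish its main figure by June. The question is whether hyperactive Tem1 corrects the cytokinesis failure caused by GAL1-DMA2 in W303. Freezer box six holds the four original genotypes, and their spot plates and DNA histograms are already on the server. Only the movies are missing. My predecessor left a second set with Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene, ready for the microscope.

It would be quickest to film that second set and paste the stills beside the old histograms. But the figure would then describe two different genotypes as one. Under excess Dma2, hyperactive Tem1 can restore septin clearance and growth with either BUD4 allele, while division by cytometry returns only with the native truncation. I could end up claiming that the filmed cells divide when they do not. Moving everything to repaired strains would instead hide the fuller rescue.

So I need all eight strains, with matching tags and no deletion standing in for the truncation. The most important missing experiment is cytometry on the repaired set. I will run all eight together, adding galactose 30 minutes before G1 release and following them into the second cycle for returning 1C or accumulating 4C. I will spot all eight too.

I will film the repaired four at two-minute intervals, plus the truncated GAL1-DMA2 strains with and without TEM1-Q79L. My figure will give each allele its own verdict on septin clearance, constriction, completed division and growth.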